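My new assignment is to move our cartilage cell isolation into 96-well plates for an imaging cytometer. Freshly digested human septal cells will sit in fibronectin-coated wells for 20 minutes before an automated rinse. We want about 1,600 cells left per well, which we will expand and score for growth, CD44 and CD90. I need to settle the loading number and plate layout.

Loading matters most. Borrowing the articular attachment rate of 10% would have me dispense 16,000 cells and probably retain nearly 9,000, because roughly half of septal cells bind. The better calculation is 1,600 ÷ 0.55, or about 2,900 per well. At 35–70% attachment, that leaves around 1,000–2,000.

Not every laboratory sees the same behaviour, and our washer could shift it. I will image wells before and after rinsing for the first several donors and adjust.

For the layout, each donor needs attached cells, cells recovered from the rinse, and untouched digest, matched for density and passage. I expect all three to grow similarly and become largely positive for CD44 and CD90, so bright wells will not establish enrichment. Staining fresh cells will give me the baseline.

To look for a real benefit, I will add alginate cultures, although selection has no established matrix advantage over unsorted cells. All three groups also need collagen I and II measurements and three-lineage differentiation, given the contradictory evidence on collagens and on what unattached cells can become.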